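A hasty reader, seeing that the truncated enzyme HUWE1 builds ubiquitin chains only when a carrier protein is added, concludes that the carrier supplies the ubiquitin. Yet a variant unable to carry any can also support the reaction, for unknown reasons.

Likewise, when lipid-protein disks deliver a signal to mouse blood progenitor cells, all the extra growth seems due to the signal. But empty disks also raise cell numbers, by an unknown route. In both cases, omitting everything tests more than the feature of interest.

**Worked case**

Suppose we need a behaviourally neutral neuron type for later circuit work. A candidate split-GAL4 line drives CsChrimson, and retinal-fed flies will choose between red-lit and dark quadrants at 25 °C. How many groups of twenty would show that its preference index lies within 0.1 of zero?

Zero, like the tube without carrier or the well without disks, leaves out the entire apparatus, which may act by itself. Here activation is the cargo, while transgenes and light deliver it. Replication would only make a biased estimate more precise.

The direction must be learned from flies. Empty split-GAL4 controls with the effector can prefer red light, even when empty GAL4 controls don't, so a line at zero may be aversive. Interleave the matched empty split-GAL4 cross, identically reared and fed. Then use pilot standard deviations to choose group numbers, taking √(s₁²/n₁ + s₂²/n₂) as the standard error of line minus control. Claim neutrality only if that difference's confidence interval lies within ±0.1.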